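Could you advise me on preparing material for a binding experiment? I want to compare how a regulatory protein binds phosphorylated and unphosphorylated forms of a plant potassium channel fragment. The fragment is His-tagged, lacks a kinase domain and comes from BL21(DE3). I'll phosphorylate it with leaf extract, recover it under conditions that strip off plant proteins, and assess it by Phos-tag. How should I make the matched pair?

Plant proteins tagging along would be the usual concern, but your recovery step deals with them.

I'm more interested in your unmodified reference, since it comes from a workhorse stock chosen for another job. Such stocks keep activities nobody asked for. A standard yeast plasmid, for instance, carries an overlooked transfer RNA gene that reportedly hampers insertion of a cross-linking amino acid, possibly by misreading its codon, so real protein contacts can be missed.

Your uninvited contributor would be the bacterium. If both samples carry phosphate, they may bind alike, and you could wrongly decide that phosphorylation is irrelevant. You would also overrate what the extract added.

This kind of fragment can emerge from E. coli phosphorylated, probably by the host, though the evidence is limited to one substrate. Look for a Phos-tag band that phosphatase removes. If you find one, incubate the whole batch with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂, trying six hours at 37 °C. Repurify on Ni-NTA, dialyse into kinase buffer, and measure what shift remains. Only then split the batch, giving extract to one half and buffer to the other. Credit the extract with the increase over that remainder.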